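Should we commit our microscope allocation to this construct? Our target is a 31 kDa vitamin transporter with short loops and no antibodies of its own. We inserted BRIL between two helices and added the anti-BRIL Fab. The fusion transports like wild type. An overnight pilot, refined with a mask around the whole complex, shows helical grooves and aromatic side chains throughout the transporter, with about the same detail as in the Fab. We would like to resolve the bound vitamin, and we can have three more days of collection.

The standard route is the BRIL fusion you made, and its weakness is that apparently continuous helices can flex at the junctions. Alignment then follows the Fab, which looks sharp while the membrane protein smears. When that happens, it is worth transplanting a nanobody-binding loop from a relative with the same fold and enlarging the nanobody with NabFab.

Your pilot shows that this is not happening. You can see side chains throughout the transporter after aligning the whole complex, and its detail matches the Fab's. A seriously mobile junction would not allow that. Transport is also intact, so a redesign has nothing to fix.

Take the three days with the present construct. Use grids from the same batch if they contain saturating vitamin, and otherwise freeze new ones that do. Process as before, then refine CTF parameters and particle motion and finish with local refinement on the transporter. Build the protein first, and check that any remaining pocket density appears in both half-maps before assigning it to the ligand. Leave the BRIL junctions out of your biological interpretation.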